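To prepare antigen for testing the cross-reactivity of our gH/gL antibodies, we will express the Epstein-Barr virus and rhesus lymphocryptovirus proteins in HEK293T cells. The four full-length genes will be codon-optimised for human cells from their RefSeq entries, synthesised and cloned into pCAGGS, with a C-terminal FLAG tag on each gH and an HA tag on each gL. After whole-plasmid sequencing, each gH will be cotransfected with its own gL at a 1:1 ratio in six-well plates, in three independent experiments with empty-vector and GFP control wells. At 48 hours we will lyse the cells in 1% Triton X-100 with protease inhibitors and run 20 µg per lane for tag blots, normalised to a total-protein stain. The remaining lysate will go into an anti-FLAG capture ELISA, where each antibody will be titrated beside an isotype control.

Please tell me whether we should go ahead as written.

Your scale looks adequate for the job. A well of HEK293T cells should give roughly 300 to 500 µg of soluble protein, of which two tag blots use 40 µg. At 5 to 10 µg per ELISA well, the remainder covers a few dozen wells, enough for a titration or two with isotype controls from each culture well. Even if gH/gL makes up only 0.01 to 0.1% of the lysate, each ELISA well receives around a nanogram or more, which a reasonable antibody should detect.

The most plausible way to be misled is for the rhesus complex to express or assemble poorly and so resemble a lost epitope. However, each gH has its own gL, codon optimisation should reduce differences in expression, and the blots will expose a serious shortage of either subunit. They would expose it only after the genes had been paid for, though, and would not explain it. It is worth asking which input every control takes on trust. Here it is the reference sequence, because synthesis copies any mistake in it and whole-plasmid sequencing then reports a perfect match.

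Nothing in your description could tell you whether a particular entry is faulty. That has emerged only from limited experimental evidence on the rhesus gene, whose RefSeq version carries a probable small in-frame error around gH residue 614. The predicted protein looks full-length and well conserved, yet it tends to express very badly in mammalian cells. My yield estimate could therefore be far too generous, and extra lysate would not correct a defective antigen.

Before ordering, compare every residue of rhesus gH with an independent sequence, from a resequenced genome or from source DNA. Look for a short run of mismatches beside a gap, including a lost cysteine. Synthesise the independently supported version and keep the rest of your protocol.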